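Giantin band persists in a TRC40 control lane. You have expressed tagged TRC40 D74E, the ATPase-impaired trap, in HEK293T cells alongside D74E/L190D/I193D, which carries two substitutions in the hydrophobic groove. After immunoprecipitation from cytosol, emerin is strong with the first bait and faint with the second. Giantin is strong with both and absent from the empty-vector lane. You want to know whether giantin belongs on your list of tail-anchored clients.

Keep giantin as a candidate. The two aspartates can change what the groove accepts, so this lane does not define background. Ordinary clients such as emerin drop out, while golgins with a central transmembrane histidine, including giantin, stay bound or become enriched.

To resolve the band, repeat the experiment with the opposite-charge mutant D74E/L190K/I193K beside empty vector, wild type and both existing baits. Immunoprecipitate from ultracentrifuged cytosol without detergent or crosslinker. Divide each giantin signal by its bait signal, then express that ratio relative to D74E.

If the lysines reduce binding, the interaction probably involves the groove and is sensitive to its charge. If binding persists or rises with both mutants, consider another binding mode, possibly chaperoning.

Knocking down TRC40 will not settle this, because needing the pathway says little about how a protein binds. The idea that the negative patch accommodates the histidine rests on only a few related golgins, so substitute that residue and repeat the pull-down before claiming it as the cause.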